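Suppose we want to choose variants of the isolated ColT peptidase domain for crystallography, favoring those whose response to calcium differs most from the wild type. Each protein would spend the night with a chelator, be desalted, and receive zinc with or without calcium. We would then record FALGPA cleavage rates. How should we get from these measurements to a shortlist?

A hasty ranking could score the wild type as indifferent to calcium, spoiling every comparison. After overnight 1,10-phenanthroline, it does not recover even with both metals, whereas after EDTA it does.

Write each measured rate as b + r, where b is the substantial activity surviving chelation and r is the activity restored. Subtracting the zinc-only rate from the two-metal rate cancels b. Dividing by u, the rate of unstripped protein given both metals, gives:

Calcium response = [r(zinc + calcium) − r(zinc)]/u.

If the treatment prevents restoration, both r terms vanish, whatever the protein needs. The score therefore requires a reversible strip.

Start from EDTA, but check it, since labs get differing results and variants may differ too. Incubate each protein overnight at 4 °C with 10 mM EDTA, 10 mM phenanthroline or neither, matching solvents. Desalt, then test no metal, 10 µM ZnCl₂, 10 mM CaCl₂ and both. Adopt a chelator that lets the wild type recover, set aside unrescued variants for troubleshooting, and rank the rest by their distance from its score.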